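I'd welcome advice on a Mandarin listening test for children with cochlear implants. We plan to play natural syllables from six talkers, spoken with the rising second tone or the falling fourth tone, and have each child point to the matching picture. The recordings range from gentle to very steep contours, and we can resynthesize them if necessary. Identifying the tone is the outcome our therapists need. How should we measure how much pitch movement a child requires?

First establish whether the answers depend on anything besides direction. For 300-ms harmonic sweeps, implanted children's labels partly track overall height when movement is slight, and sharp falls are often called rises. Natural syllables also carry duration and loudness cues, so yours need their own check. Merely mixing talkers is no guarantee.

Resynthesize the pairs at graded rates so that both tones cover identical fundamental-frequency ranges, then try about 140 trials per child. Combine several hundred shallow trials across children and graph second-tone choices against the syllable's lowest frequency. Also graph each tone's accuracy against rate.

If height has no effect and steep fourth tones stay accurate, score identification normally. Otherwise, percent correct is contaminated by bias. An odd-one-out task would be the usual next step, but your therapists need identification. Calculate d′ at each rate as z(second-tone choices for rises) − z(second-tone choices for falls), where z converts proportions to normal scores. Keep the pictures, and if either pattern appears, report the rate at which d′ first reaches 0.77.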